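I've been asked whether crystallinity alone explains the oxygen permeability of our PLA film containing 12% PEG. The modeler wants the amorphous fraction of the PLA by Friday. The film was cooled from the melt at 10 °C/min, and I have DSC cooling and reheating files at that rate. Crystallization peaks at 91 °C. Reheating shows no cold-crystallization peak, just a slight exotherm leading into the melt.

Her input is one minus my crystallinity, so my choice of crystal form goes straight into her conclusion. I'm tempted by α′, but PEG can bring α formation down into this range. The exotherm doesn't settle it either, because up to roughly ten points of α′ can creep in during reheating. Those crystals were never in the film. With the wrong form, a true amorphous fraction of 70% would come out near 60%.

I'll therefore assume α on cooling. After converting to specific heat, I'll integrate from the melt against the liquid baseline and divide by the actual PLA fraction to get H(T). The maximum of H/Δhα is Xα, where Δhα = 45.7 + 0.74T − 0.0011T² J/g and T is in °C.

Reheating gets its own account: Xα′ = (H − XαΔhα)/(Δhα − 24.8), up to the exotherm. My two H curves must meet just above the glass transition.

I'll send 1 − Xα with the calibration. At 12% PEG the α assignment is an inference, so I'll also request an X-ray pattern of untouched film.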